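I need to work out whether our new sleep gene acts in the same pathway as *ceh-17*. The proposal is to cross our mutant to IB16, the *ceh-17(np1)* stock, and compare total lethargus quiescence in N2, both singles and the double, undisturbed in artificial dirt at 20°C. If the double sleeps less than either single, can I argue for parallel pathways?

Quiescence totals reflect background as well as genotype, and IB16's background hides the *ceh-17* deficit. My cross could remove that masking, making an ordinary *np1* phenotype look like enhancement. I'll genotype everything for *fln-2(ot611)*, which IB16 carries, although it may not be the suppressor. I'll also test whether longer motion bouts precede longer sleep bouts, since that flags the mutant in either background. Before inferring any pathway, I'll outcross both singles to one *ot611*-free wild type, remove that allele, and build the double from those lines.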